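How specific is a "specific" marker? One PCR test for the crop fungus Verticillium dahliae can, for unknown reasons, give the same band with a similar-looking fungus from the same host plants. Cultures get the wrong name unless a DNA barcode is sequenced.

In the brown fat of chilled mice, the macrophage marker F4/80 also stains dendritic cells, another immune population. These probably account for most division among the stained cells, for which macrophages get the credit. Both tests detect their targets, but neither excludes the neighbours.

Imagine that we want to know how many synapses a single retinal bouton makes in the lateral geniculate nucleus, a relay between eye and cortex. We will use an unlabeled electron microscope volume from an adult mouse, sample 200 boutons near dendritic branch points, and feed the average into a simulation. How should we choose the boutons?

Selection will rest on looks, and whatever shares those looks will lend its properties to the average. The customary equivalent of the band or stain is a large bouton with pale mitochondria. The equivalent of the second fungus, or the dendritic cell, is the F2 bouton, a terminal on a local inhibitory neuron's dendrite. Including it would pull the "retinal" average toward an inhibitory cell's value. Laboratories' experience is mixed, so each volume needs checking.

F2 boutons can match retinal ones in both size and pallor, so appearance supplies only candidates. Collect pale and ambiguous boutons of any size, then search each one's entire surface. Reject any that receives synapses as well as making them. Follow the others back, rejecting those that arise from dendrites and keeping those on axons with consistently pale mitochondria. Average this putatively retinal group, and list untraceable cases separately.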